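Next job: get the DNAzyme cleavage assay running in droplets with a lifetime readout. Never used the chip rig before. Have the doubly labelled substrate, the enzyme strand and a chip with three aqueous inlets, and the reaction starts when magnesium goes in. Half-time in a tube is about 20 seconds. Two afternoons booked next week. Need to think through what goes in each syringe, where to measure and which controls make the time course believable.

I'll put preannealed enzyme and substrate in one syringe, plain buffer in the middle and magnesium in the third, so nothing reacts before droplets form. With equal flows, stocks are threefold: say 600 nM substrate with 1.2 µM enzyme, and three times my tube magnesium. Buffer and salt match throughout. The oil gets 2% PEG fluorosurfactant.

Residence time is the thing to check beforehand. I want eight to ten points from about 2 to 100 seconds. At 2 µL/min total, including oil, a 100 µm square channel gives only 3 seconds per centimetre, so I need over 30 cm. If the chip is shorter, I'll add delay tubing or stop the flow and watch parked droplets.

The first afternoon is for stable droplets, the instrument response and references: uncleaved complex without magnesium, and fully cleaved product, both in droplets. Each should match its cuvette decay and stay unchanged along the channel. If I have to use perfluorodecalin with perfluorooctanol, where low salt can distort labelled DNA decays, I'll start at 150 mM NaCl in every syringe and recheck that match and the tube half-time. I also need buffer blanks and substrate with magnesium but inactive or no enzyme.

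The second is for time courses, fitting each decay as a mixture of those references, corrected for brightness. Points at two flow rates should overlay against droplet age and match a tube run at the same temperature. A quenched tube series on a gel will show whether the signal follows cleavage or lags with product release.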